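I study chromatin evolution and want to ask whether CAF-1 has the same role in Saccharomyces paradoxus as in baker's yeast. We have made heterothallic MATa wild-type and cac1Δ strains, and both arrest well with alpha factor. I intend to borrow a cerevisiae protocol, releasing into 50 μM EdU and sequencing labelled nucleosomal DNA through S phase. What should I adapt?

Nascent nucleosome maps describe normal maturation only when the label leaves replication undisturbed. In cerevisiae, your proposed dose suits wild type yet can activate the checkpoint and severely hinder cac1Δ replication. That evidence is qualitative and does not cover paradoxus, so first examine DNA content and checkpoint activation in each strain, with and without EdU. Delayed sampling cannot cure such stress.

I would label both genotypes by mass. Confirm that they grow on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, and label to uniformity. Arrest for 90 minutes, hold another hour with pheromone in light rich medium, then release without EdU at 23°C. Fix every five minutes across your species' S phase.

Centrifuge purified MNase fragments in CsCl (1.4 g per gram of Tris-EDTA). A workable vertical-rotor programme is 65,000 rpm for 50 hours, 50,000 for 18, then 28,000 for 3.5. Dialyse and sequence replicated hybrid DNA and unreplicated heavy DNA. Check for comparable spreading from origins, then compare their nucleosome peaks. Events within about five minutes of fork passage will probably escape you.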